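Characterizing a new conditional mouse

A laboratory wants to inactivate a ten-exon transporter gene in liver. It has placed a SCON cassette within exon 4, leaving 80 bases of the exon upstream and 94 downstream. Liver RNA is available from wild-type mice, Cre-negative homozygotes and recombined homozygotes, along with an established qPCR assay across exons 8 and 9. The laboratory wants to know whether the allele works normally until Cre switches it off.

The decisive measurement is the junction between the 94-base portion, called B, and exon 5. The cassette's strong donor, which survives recombination, can join exon 5 directly. Where this happens, B is lost from some transcripts before Cre and essentially all afterwards. The exon 8–9 assay counts these defective molecules and can look normal.

1. Check the frame, ideally before making the mouse. B's length should not be divisible by three, and its loss should create an early stop. Here 94 meets the first condition, and translating the skipped sequence tests the second. In-frame skipping could preserve function. Unchanged splice prediction scores offer no assurance.
2. Run RT-PCR on all three groups from exon 3 to exons 5, 6 and 7, since one pair can miss a minor isoform. A 400-base wild-type product becomes 306 with skipping, 589 with cassette retention, or 455 with the recombined remnant. Finding the remnant does not exclude skipping, and a primer in B cannot reveal the skipped product.
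3. Sequence faint bands as well as strong ones. Those shared with wild type suggest native isoforms.
4. Seek rare retention with a cassette primer, including a synthetic positive template and controls without reverse transcriptase. Products linking the cassette only to B may represent excised RNA.
5. Quantify the B–exon 5 and exon 8–9 junctions as 100 × 2^(−ΔΔCt) percent of wild type. Here ΔΔCt is target Ct minus reference gene Ct, less the same difference in wild type.

A lower value at the B junction supports skipping. Before Cre, it suggests partial impairment, so phenotype both wild-type and Cre-negative controls. After Cre, lingering distant signal is compatible with a null if B is absent and the frame shifts. Confirm protein loss where possible.

Some artificial introns appear harmless, and the frequency of skipping across genes is unknown. Each new allele therefore needs these checks.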